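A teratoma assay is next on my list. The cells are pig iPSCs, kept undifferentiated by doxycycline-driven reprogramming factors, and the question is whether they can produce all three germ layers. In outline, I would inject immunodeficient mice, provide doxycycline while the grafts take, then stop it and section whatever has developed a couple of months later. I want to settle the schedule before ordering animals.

I'm assuming that a graft, once established, keeps growing. With dependent pig cells, that can fail: even after seven weeks on doxycycline, a tumor can start to shrink some three days off it and be about half as wide by the end of the week. Perhaps the cells still need their transgenes, but that's a guess. I also can't tell how general this is from anecdotes about a single line.

So I need to watch my own tumors closely. I'll start with 1.5 million cells and about seven weeks of 2 mg/mL doxycycline in the drinking water, ordering roughly two mice for each tumor I want. Then I'll move some tumor-bearing animals to plain water, leave the others treated, and measure every day, weekends included.

Staining both groups for donor-derived ectoderm, mesoderm and endoderm will tell me whether withdrawal is even necessary. If all three are there on the drug, I'll skip it in future. For this run, I'll wait only on tumors that keep their size or grow, and take shrinking ones by day seven.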